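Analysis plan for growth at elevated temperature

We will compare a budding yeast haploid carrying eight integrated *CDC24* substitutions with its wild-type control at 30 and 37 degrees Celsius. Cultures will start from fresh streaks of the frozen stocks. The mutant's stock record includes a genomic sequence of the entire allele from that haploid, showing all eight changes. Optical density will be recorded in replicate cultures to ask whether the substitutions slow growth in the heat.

The mutant will be analyzed under its recorded genotype. A multisite *CDC24* genotype is in question when the allele has just been integrated into a heterozygous deletion diploid and the evidence consists of marker exchange, locus PCR and the input plasmid's sequence. Haploids made that way can be wild type at one or both of the two sites nearest the 5′ end despite passing those checks.

Here, the sequence on file comes from the final haploid itself and covers every intended change. Streaking that stock involves no new integration or cross, so the existing record answers the question and the allele does not need to be read again for this assay.

For each culture, we will subtract the medium blank, fit the natural logarithm of optical density against time during exponential growth, and calculate doubling time as ln 2 divided by the slope. Independent cultures will serve as replicates. We will report the difference between strains at each temperature, with a confidence interval, as the result for the eight-substitution allele.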